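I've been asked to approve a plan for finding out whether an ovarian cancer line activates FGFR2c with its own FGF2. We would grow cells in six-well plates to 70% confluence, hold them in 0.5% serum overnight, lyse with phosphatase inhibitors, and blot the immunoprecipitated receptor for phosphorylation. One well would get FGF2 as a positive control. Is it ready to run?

We want the cells' everyday behaviour, yet we change their circumstances just before looking. Cells react to preparation, and the reaction is easily recorded as their nature. Sealing a recording pipette onto a cultured neuron, for instance, makes some of its neighbours more excitable for minutes, so early recordings exaggerate their firing.

Our disturbance is the overnight serum drop. In endometrial cancer cells, it can reduce both endogenous FGF2 and basal receptor phosphorylation while sparing the response to added ligand. If that happened here, I'd see a blank test lane beside a strong control and wrongly rule out a loop. For an ovarian line this is only a suspicion. Labs' findings differ, and some FGF loops carry on without serum.

So I'll amend the plan to look for the loop in normal serum. After washing, the main wells get fresh 10% serum and comparison wells get 0.5%, both for 16 hours. Each set receives vehicle, 10 ng/mL FGF2, 300 nM of the FGFR inhibitor infigratinib, or both for the last 30 minutes. I'll also blot for FGF2 in the vehicle wells, and accept a starved negative only if the ligand has held up.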